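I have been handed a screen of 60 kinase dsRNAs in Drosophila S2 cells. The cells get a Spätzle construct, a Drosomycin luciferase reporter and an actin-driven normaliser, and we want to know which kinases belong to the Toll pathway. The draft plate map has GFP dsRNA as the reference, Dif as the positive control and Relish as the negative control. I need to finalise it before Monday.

The Relish wells are the main problem. Textbooks put Relish under Imd, but in S2 cells Spätzle needs both Relish and Dorsal to induce this reporter. My negative control would probably lose most of its induction, and I would discard good plates as contaminated. Dif is a poor choice too, since silencing it leaves most of the signal.

I will define the pathways further upstream, with MyD88 as the control that should block and Imd or Kenny as the one that should not.

Labs differ on this, so our stock gets a pilot first: MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny, plus induced and uninduced GFP wells. I will transfect dsRNAs and plasmids together and read at about 48 hours. With R as reporter over normaliser, percent activity is 100 × R(knockdown) / R(induced GFP). Only the first three should approach the uninduced level.

The Imd-side dsRNAs must also suppress an Attacin A reporter after four hours with heat-killed E. coli, or their lack of effect means nothing. If they lower the Spätzle response too, I will look for unintended Imd stimulation.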